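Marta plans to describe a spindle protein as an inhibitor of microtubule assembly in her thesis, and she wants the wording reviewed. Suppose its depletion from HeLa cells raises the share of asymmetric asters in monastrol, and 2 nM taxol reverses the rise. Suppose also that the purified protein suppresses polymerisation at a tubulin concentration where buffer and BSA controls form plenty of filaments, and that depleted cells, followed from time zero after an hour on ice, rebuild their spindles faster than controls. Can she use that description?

Yes, she should go ahead and call it an inhibitor. That word becomes risky when taxol-rescued asymmetry is its only support, because HeLa cells show the same phenotype after losing DRG1, a protein that promotes assembly. Aster shape alone could therefore lead an author to state a role backwards.

Marta's claim rests on two other observations. Her purified protein reduces polymerisation under conditions where the controls assemble, so the assay is capable of revealing inhibition. Her cells also regrow spindles faster without the protein. Independent biochemical and cellular evidence thus points the same way, which is what assigning a role requires.

These assays describe overall assembly and do not measure plus-end speed. Results on the link between asymmetry and speed differ between labs, so she should check that reading by comparing EB3 comets in her depleted and control mitotic cells before adding any sentence about faster plus ends. Her present conclusion does not depend on that outcome. She can keep the description, citing polymerisation and regrowth for direction and the asters for involvement.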